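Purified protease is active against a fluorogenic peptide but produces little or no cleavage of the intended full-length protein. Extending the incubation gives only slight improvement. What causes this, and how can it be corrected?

Most likely the cleavage site is inaccessible in the folded protein. Peptide cleavage shows that the active site works, but says little about recognition of a protein. I would consider these causes in order:

1. The site is buried or the substrate is aggregated. Check by size exclusion and use the nonaggregated fraction. Exposure may require a ligand, partner or modification, so try substrate made in its native cell type.

2. The protease lacks an exosite or cofactor. Isolated catalytic domains often cut only peptides well, so try the complete mature enzyme with its known partners.

3. Too little enzyme is active, or it dies early. Titrate active sites if possible, and retest peptide activity after incubation. If it fades, lower the temperature and add fresh enzyme.

4. The buffer suits the peptide but not the protein. Screen 50 to 300 mM salt and one pH unit either side, covering the pH the relevant cells reach, with enzyme-free controls. Stressed cells can acidify, and caspase-8, for example, appears to cut gasdermin E better at pH 6.5 than in standard buffer.

For the quickest diagnosis, digest native target, briefly heated target and a known protein substrate at 1:100 and 1:10 enzyme to substrate molar ratios, sampling at 15, 60 and 240 minutes. Cleavage only after heating indicates masking, while failure on the control implicates the enzyme or buffer.

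If only the control is cut, the buffer may still not suit your target, so run the pH screen. Then test a peptide spanning the intended site and add the protease to lysate containing the target. If both resist across that pH range, it may not be a direct substrate.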